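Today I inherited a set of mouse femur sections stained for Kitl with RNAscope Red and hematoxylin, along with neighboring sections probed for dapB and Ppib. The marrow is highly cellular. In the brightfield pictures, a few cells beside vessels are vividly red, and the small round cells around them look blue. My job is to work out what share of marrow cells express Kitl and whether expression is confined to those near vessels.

The claim of confinement depends on the blue cells being negative, and these pictures cannot establish that. Small marrow cells are mostly nucleus, and packed, dark nuclei conceal sparse red dots while strong expressers remain obvious. I would probably undercount. Fortunately, the red product fluoresces, so the essential job is to put these same slides under a TRITC/Cy3 filter. Our widefield microscope with its mercury lamp will do, and nothing needs restaining.

I will capture each field in brightfield and then in fluorescence without moving the stage. The exposure must reveal faint dots, with a second, shorter one if the bright cells saturate. The dapB section gets identical settings. Bone and red cells glow on their own, so I will distrust anything diffuse or also visible in green.

On the overlays, I will draw cell outlines from brightfield and count dots from fluorescence, leaving dots on shared borders unassigned. My cutoffs for intensity, size and dots per cell will be set so that fewer than 1% of dapB cells pass. A cell earns the label "not detected" only if it falls short in fluorescence and Ppib shows that the RNA survived.

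The evidence for this masking is narrow and qualitative, and the overlay and cutoffs are unvalidated precautions, so I should measure the effect here. I will score the same cells both ways. For each cell class, the missed fraction is the number positive only in fluorescence divided by all those positive in fluorescence. Then I will nudge the cutoffs up and down to see whether my conclusion holds.

The figure will show paired images with controls. Percent positive and signal strength will be reported separately, since the brightest cells may not be the only source, and amplified signal tracks abundance only roughly. Naming most of the positive lineages will have to wait for markers.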